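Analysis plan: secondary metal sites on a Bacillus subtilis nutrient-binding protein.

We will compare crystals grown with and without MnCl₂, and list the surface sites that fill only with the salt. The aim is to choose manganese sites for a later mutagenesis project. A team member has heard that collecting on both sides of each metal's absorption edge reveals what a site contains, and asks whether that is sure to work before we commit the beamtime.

For identifying the elements in the crystal, yes, given good data. An element's anomalous signal jumps across its own edge, while that of other metals barely changes. Estimates of their proportions are rough and unvalidated, so we will select sites by identity.

The growth condition cannot make this choice for us. A site that depends on added manganese may contain zinc that was never supplied, and a manganese signal would leave that mixture undetected.

1. We will record fluorescence at about 12 keV and scan the edge of each metal detected.
2. On one crystal, we will collect near 6.50 and 6.60 keV for manganese and, if zinc appears, near 9.60 and 9.70 keV. Any other metal will get its own pair.
3. All anomalous difference maps will share phases and resolution. We will first try well-ordered sulfur peaks to bring them to a common scale.
4. We will judge each site by its change across each edge, because manganese alone also produces a peak at 9.70 keV.

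Sites that jump at several edges will be listed as mixed. Those that jump only at the manganese edge will go forward as manganese sites.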